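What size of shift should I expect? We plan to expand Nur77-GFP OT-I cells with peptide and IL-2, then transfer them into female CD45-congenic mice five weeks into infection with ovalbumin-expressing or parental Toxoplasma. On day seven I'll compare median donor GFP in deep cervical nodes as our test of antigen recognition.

You are expecting a reporter to keep its usual meaning in cells with a long and mixed history. Reporter levels reflect what was there before, what induces them and how fast they decay, so a real stimulus needn't leave a visible difference days later.

In your setting there may be no shift at all, although which of those influences is responsible is unknown. You would then score responding cells as having seen nothing.

The difference to expect is in division. Put CellTrace Violet on the cells just before transfer, gate on the congenic marker at harvest, and count donors that are as dim as host CD8 cells. Roughly half should be fully diluted with ovalbumin, against about a tenth with the parental strain. Base your conclusion on that difference holding across experiments. If you also collect inguinal nodes, expect them to be positive too, and compare them with inguinal nodes from parental-infected mice.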